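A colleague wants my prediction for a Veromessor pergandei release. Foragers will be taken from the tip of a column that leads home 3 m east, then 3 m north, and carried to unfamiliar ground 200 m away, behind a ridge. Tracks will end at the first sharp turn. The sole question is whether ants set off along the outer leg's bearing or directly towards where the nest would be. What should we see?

Steering by landmarks around the nest isn't a concern, with a ridge in the way.

I do notice that we're truncating a two-stage trip at a change of course, which risks mistaking its continuation for its end. These ants can turn north onto their next leg without trail or familiar scenery, after only 40–80% of the first. Labelling that turn search would put search too early.

But that error requires us to interpret the turn, and our only measurement is complete before it happens. Whether an ant then goes north or wanders, her departure heading stands. I expect headings near east, rather than northeast towards the nest. We'll end the tracks as planned and compare the mean heading's 95% confidence interval with those two bearings.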